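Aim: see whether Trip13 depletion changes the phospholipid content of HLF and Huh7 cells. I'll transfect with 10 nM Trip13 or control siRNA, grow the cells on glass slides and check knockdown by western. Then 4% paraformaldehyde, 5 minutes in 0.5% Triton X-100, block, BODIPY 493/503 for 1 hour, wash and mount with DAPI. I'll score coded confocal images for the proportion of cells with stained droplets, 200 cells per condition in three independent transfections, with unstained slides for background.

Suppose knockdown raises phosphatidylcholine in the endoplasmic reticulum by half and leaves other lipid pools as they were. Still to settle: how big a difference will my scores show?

The scores should show essentially no difference in either cell line, beyond scatter between transfections, even though ER phosphatidylcholine has risen by half.

The problem is what the dye reports. BODIPY 493/503 partitions into the neutral lipid cores of droplets, which consist mainly of triglycerides and cholesteryl esters. Those pools are unchanged in this scenario. Membranes give only a faint background that is no measure of their phosphatidylcholine content, and five minutes in 0.5% Triton will extract much of the membrane phospholipid anyway, because paraformaldehyde fixes it poorly.

Could extra phosphatidylcholine register indirectly? It coats droplets and can influence their size, but the increase here is confined to the ER. With the same neutral lipid stores, a cell that had droplets should still have them and receive the same yes-or-no score. Counting more cells would only make that null result more precise, and it would be wrong to read it as showing that phospholipids are unchanged.

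To meet the aim, I need to extract lipids from parallel unfixed cultures and measure phospholipid classes by LC-MS with internal standards, normalised to cell number or protein. An enzymatic phosphatidylcholine assay would be a simpler first pass. The whole-cell increase will be less than 50%, because other membranes dilute the ER change, so locating and sizing it will need an ER-enriched fraction checked with organelle markers. I'll keep BODIPY only for questions about neutral lipid storage.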